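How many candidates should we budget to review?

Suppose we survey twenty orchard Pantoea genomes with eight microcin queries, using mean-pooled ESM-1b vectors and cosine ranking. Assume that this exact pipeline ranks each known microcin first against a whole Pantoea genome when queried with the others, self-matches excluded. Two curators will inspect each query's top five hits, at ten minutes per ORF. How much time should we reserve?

Best answer: A workload built on angle-only rankings invites caution, because in large collections unrelated entries can crowd out true ones, probably through the loss of vector length. Cosine can miss a microcin with every query, making unnormalized Manhattan or Euclidean distance the safer starting point. Results across labs are mixed, so each pipeline needs checking at genome scale.

Your premise already supplies that check. Known members come first against a realistic background, and no other metric could rank them higher. Keep cosine and budget normally. Twenty genomes, eight queries and five hits give at most 800 ORFs, or about 67 hours per curator if they split them. Merge repeated hits first, and begin with those shared by several queries.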